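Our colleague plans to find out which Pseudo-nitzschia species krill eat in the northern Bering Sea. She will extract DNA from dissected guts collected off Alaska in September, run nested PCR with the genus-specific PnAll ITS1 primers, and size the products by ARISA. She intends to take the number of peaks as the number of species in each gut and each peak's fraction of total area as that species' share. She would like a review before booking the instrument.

The calculation needs a classification step before anything is counted. In nested PCR on Alaskan seawater and sea ice, these primers also amplify the diatom Fragilariopsis oceanica, giving a common peak at 190 bp. That knowledge comes from water and ice, so it does not tell her how often the peak will appear in guts, but she should be ready for it in animals feeding there.

Wherever it appears, her plan adds a false species. A gut with one true Pseudo-nitzschia species would be scored as having two. If the extra peak held half the signal, every true proportion would also be halved, although ratios among the true species would be unchanged.

I recommend these steps.

1. Calibrate sizes against sequenced products, since raw readings can be about 4 bp short. Keep 1 bp resolution, and sequence the common gut peaks to confirm them.
2. Assign P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180. The two P. seriata genotypes count as one species.
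3. Assign 190 bp to F. oceanica and never count it as Pseudo-nitzschia. Leave other sizes unassigned, even to genus.
4. First try taking richness as the number of confirmed species, and each proportion as that species' area divided by the summed area of confirmed Pseudo-nitzschia peaks.
5. Repeat the calculation with all peaks. If the values and any trends among collection sites barely move, this choice does not affect her conclusions.
6. Report F. oceanica and unassigned peaks separately, each as a share of total signal. Some unassigned peaks could be real Pseudo-nitzschia, so the confirmed count may fall short.

She should book the instrument, add the sequencing, and label her diet table as covering confirmed species only.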